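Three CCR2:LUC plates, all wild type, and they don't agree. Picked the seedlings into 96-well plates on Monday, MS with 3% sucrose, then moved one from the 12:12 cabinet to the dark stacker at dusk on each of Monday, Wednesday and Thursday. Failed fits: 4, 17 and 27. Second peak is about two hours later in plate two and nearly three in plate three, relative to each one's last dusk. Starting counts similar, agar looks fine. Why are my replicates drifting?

The likeliest cause is the time spent waiting in the wells. On sucrose agar, extra light and dark cycles there can progressively damp CCR2:LUC rhythms in subsequent darkness, so that more fits fail, and delay the phase by about an hour per cycle. Your plates had zero, two and three cycles, which fits both the failures and the delays, so they are really three different pretreatments.

The mechanism is uncertain. Confinement may matter, but so may age, since the later plates were also two and three days older, with longer on 3% sucrose, which itself affects the clock. Also check that the waiting plates had the same light and temperature as the original dishes, and whether luciferin went into all three on Monday. Similar starting counts make substrate loss unlikely.

Before repeating, confirm that the analysis uses real timestamps, because adding plates to a stacker can change the reading interval. Then fit the same window, at least three cycles long, after each plate's last dusk. Compare successive peaks too: a constant lag means a phase shift, while a growing one means a longer period.

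For the next run, treat every plate like Monday's. Stagger the sowing so that seedlings are the same age, entrain them on ordinary dishes with breathable tape, and pick each plate late in the light period of the day it goes in. Add luciferin at a fixed interval before dusk, and seal just before loading, with a pinhole over each well. If the stacker has room, simply picking and loading all three together is easier.

To confirm the cause, take one sowing, pick half three days early and half on the day, and load them at the same dusk. If only the early half is late and fits badly, it's the wait. If both behave alike, test age next. Meanwhile, don't pool these plates. Plate one is your best estimate, and the successful fits from the others are a selected subset. Report the percentage of failed fits for each plate, and count each failure as 1 when averaging relative amplitude error, or the later plates will look more rhythmic than they are.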